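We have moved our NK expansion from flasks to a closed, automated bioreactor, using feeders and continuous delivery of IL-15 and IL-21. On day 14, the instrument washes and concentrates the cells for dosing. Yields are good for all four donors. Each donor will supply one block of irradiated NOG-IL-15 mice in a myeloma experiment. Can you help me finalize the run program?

Add a cytokine-free stage lasting two to four days before dosing. The automated wash leaves cells activated, and they can cause severe weight loss within 48 hours, depending on the donor. Wash them into RPMI with 10% serum at about one million per mL, shut off cytokine delivery, and start with two days. Host IL-15 supports them after injection. Check that CD69 falls while viability and CD16 hold. Evidence is sparse, so pilot every donor in irradiated mice, following daily weights with humane endpoints, plasma human IFN-γ and three-week persistence.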